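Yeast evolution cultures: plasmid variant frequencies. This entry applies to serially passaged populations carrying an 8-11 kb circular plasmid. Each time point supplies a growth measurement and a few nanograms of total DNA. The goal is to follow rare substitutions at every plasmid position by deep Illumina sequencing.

1. Choose nonoverlapping, inward-facing primers in unique sequence, with 5′ ends about 130 bp apart. An outward pair would erase substitutions beneath the oligos.
2. Use PrimeSTAR GXL. It makes the full circle plus the overlap despite the competing short product. Other enzymes are untested.
3. Prepare 10 µL containing GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and up to a few nanograms of DNA.
4. After 30 seconds at 98°C, cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Titrate template and lengthen extension if long product is scarce.
5. Build libraries from the upper band on 0.7% agarose, because only it contains the whole plasmid.
6. Trim terminal primers and score each binding site from reads crossing beyond that primer's 5′ end, since those sample the internal copy. Confirm mixtures there with another primer pair, as the short product might introduce oligo sequence.
7. Set the variant cutoff with a clonal control, because amplification and sequencing add errors. Background below 0.3% supports 0.5%, using bases above Q30.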